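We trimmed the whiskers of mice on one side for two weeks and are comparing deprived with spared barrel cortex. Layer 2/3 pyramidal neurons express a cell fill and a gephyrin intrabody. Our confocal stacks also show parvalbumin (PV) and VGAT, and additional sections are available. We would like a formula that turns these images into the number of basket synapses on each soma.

Decide which contacts are synapses before looking at gephyrin. The reason follows from what the images contain.

Touching boutons comprise gephyrin-positive synapses P, gephyrin-negative synapses U and bystanders B. You want P + U. Counting appositions adds B, while requiring gephyrin drops U, which is roughly a fifth to a third of real synapses and mostly the smaller ones. With an intrabody, U and B together can make up about 60% of appositions. If trimming moves synapses from P to U, it mimics synapse loss.

Receptors distinguish U from B. Add GABA-A receptor α1 staining and mark every touching PV/VGAT bouton, trying several size cutoffs. Accept those with α1 between bouton and soma, with distance limits set against shifted-channel controls. This estimates P + U. Only then score gephyrin in every plane. Report appositions, confirmed synapses and P/(P + U) per cell and mouse.

These proportions rest on limited evidence and vary between laboratories, so validate some negative contacts by array tomography or serial electron microscopy.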